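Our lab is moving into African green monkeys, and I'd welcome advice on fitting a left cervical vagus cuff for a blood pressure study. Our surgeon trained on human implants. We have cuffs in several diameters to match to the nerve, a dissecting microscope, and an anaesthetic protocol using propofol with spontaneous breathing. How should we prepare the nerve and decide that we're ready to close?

Most people worry about fit in a small monkey, but your range of diameters takes care of that.

I'd think harder about carrying a surgical map from one species to another. Structures that lie apart in the familiar body may be wrapped together in the new one, and a device placed around the wrapping acts on both.

For you, the candidate is the sympathetic trunk. Including it could offset vagal slowing of the heart and lead you to underestimate the cardiovascular effect. I can't vouch for its course in green monkeys, so examine a cadaver if possible, and check each animal at surgery.

My suspicion comes from rhesus macaques, where the trunk can run against the vagus or blend into it. Keeping the epineurium intact can then capture both nerves and may reverse the heart's response.

Expose about 3 cm and follow the trunk throughout under the microscope. Separate it before cuffing, gently opening any common epineurium and sparing the fascicles. Then increase the current from 0.2 mA using 30-second trains at 30 Hz. Look for slower breathing with little heart rate change, allowing that your species may differ. If tachycardia appears, search for sympathetic tissue in the cuff, reseat it, and test again before closing.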